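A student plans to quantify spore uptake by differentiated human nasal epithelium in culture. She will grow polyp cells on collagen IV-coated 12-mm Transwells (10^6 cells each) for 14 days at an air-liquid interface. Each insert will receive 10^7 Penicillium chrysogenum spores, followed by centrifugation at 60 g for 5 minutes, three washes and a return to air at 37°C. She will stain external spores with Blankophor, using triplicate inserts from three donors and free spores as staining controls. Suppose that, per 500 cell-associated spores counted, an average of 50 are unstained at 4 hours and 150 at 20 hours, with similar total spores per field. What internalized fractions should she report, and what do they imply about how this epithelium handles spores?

She should report that 10% of cell-associated spores (50/500) are internalized at 4 hours and 30% (150/500) at 20 hours, with variation calculated across the three donors. The epithelium takes up spores within hours and continues accumulating them, although most remain outside at 20 hours.

Blankophor binds fungal wall polysaccharides but does not cross intact cell membranes, so unstained spores are scored as internal, with the free spores confirming that exposed ones stain. Because total spores per field stay similar, the threefold rise reflects movement into cells and cannot be explained by loss of external spores.

Could the spin have injured the tissue enough to cause abnormal uptake? At 60 g, a few millimetres of liquid exert roughly 2 kPa, or about 2% of atmospheric pressure, for just five minutes. Cells routinely tolerate pelleting at several times that force, and both time points received the same spin. It simply brings spores into contact together, giving a defined start to a gradual uptake by the epithelial cells themselves.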